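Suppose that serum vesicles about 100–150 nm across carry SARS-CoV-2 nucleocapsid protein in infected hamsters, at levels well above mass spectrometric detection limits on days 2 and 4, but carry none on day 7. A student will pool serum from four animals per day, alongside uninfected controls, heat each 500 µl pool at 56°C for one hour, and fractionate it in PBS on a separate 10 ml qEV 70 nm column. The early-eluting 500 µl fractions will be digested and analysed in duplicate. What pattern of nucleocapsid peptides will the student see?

Let's follow the nucleocapsid through the tubes, starting with the heat. An hour at 56°C inactivates complement, reduces infectivity and unfolds some proteins. For us to lose the signal, it would have to rupture or precipitate nearly all the carrier vesicles. Small vesicles generally survive this treatment reasonably well, and mass spectrometry reads peptide sequence, so unfolding does no harm in itself. We may lose some material, but we start well above the detection limit.

Heat can also aggregate serum proteins, moving them into the early fractions alongside large lipoproteins. That adds competing peptides, but most albumin and IgG remain soluble at this temperature and elute later. Could it create a day 7 signal by aggregating free nucleocapsid? We would need substantial antigen still circulating outside vesicles, which is unlikely when hamsters are clearing the infection and making antibody.

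Next we have the column. A 500 µl load suits a 10 ml bed, and particles of 100–150 nm are excluded from the 70 nm resin, emerging just after roughly 3 ml. PBS keeps them intact, and the few-fold dilution and surface losses should be tolerable with ordinary concentration, lysis and desalting during digestion. Separate columns prevent carryover between pools. Pooling costs us at most fourfold if only one animal is positive.

We should therefore see nucleocapsid peptides in the early vesicle fractions on days 2 and 4, peaking in the first few fractions after the void, and none on day 7 or in uninfected controls. Duplicates should agree on that pattern, although individual weak peptides may differ. Any virions would elute in the same place, so the result alone would show particle-associated nucleocapsid without identifying its carrier.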